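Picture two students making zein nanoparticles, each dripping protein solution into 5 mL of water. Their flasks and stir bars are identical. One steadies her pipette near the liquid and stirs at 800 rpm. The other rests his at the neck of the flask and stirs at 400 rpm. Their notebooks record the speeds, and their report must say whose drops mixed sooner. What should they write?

Answering "hers, by a factor of two" could get even the order wrong. His drops fall farther, and a few centimetres can cut mixing time something like five- to eightfold. Her doubled speed buys perhaps three- to fivefold. Turn the stirrers down far enough, though, and falling may buy nothing. So have them test three clamped heights, measured from the surface, at each of three speeds. They should film at least four tracer drops per combination and compare times to uniform colour against the replicate spread. My figures may not transfer between vessels, which is another reason to measure.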